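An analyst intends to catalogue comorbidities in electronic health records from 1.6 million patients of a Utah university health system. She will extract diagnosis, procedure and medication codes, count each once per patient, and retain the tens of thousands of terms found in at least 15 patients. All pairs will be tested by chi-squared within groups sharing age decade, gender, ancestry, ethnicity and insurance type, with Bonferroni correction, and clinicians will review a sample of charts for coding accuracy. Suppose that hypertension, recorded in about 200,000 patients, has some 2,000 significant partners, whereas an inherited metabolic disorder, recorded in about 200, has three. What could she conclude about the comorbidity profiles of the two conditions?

A comorbidity must survive several steps to become a significant partner. First it must be noticed and coded within this health system, so care received elsewhere is lost. Once coded, one illness can become many diagnosis, procedure and medication terms, and hypertension's own treatments count as partners too. Frequent attenders also collect more codes of every kind. These effects could multiply the count severalfold, and chart review would not remove them, because the codes are accurate.

Next the patients are divided into strata. Hypertension still has thousands in the larger groups, whereas the 200 metabolic patients scatter into handfuls. This can hide real associations, and tiny expected counts also make chi-squared unreliable, so even the three partners could rest on a few coincidences. Removing stratification would not make the conditions comparable, however, because of the final step.

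That step is the significance threshold. Roughly 30,000 terms give 450 million pairs and a Bonferroni cutoff near one in ten billion. Even without stratification, a term found in 1% of patients is expected in 2,000 people with hypertension, where an excess of roughly 15% passes. It is expected in only two people with the metabolic disorder, where an exact test needs about 17, or eightfold enrichment. A true threefold association is therefore easily retained for hypertension and almost always discarded for the rare disorder. This difference in power could produce the whole contrast.

She can conclude that more associations were detectable for hypertension, but not that the metabolic disorder has fewer comorbidities or is more clinically isolated. To compare them, she should repeatedly draw 200 demographically matched hypertensive patients and rerun the analysis, which will probably shrink the 2,000 partners to a handful. Effect sizes with confidence intervals, pooled across strata using exact methods, would show how much remains unresolved for the rare disorder.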